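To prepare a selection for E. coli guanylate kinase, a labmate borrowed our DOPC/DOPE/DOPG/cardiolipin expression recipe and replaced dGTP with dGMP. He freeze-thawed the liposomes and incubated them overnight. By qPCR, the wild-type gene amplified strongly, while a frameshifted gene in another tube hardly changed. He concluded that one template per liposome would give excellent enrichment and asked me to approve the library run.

Liposomes that support replication can still pass nucleotide products to their neighbors, charge notwithstanding. His frameshifted control had no producers nearby, whereas inactive library members will, however sparsely he loads them.

I recommend starting with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol% for better retention. He should encapsulate each gene separately and incubate the populations alone and pooled 1:1 after the last thaw, with external DNase. Greater amplification of the frameshifted gene when pooled signals cross-feeding. This recipe is an unoptimized, partial remedy, so he should compare it with his original in replicate before proceeding.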